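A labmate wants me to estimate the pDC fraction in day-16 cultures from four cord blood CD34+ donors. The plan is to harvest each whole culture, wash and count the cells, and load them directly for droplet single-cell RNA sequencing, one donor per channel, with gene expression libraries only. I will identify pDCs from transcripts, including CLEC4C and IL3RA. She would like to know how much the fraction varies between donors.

Day-16 cord blood cultures make me think of the CD303 counting problem. When they are stained for flow cytometry without thorough blocking, the CD123-intermediate cells bind CD303 antibody mostly nonspecifically, and a CD123+ CD303+ gate gives too many pDCs. For a flow count, I would compare blockers, including human IgG with TruStain FcX, before quoting a percentage.

Does an antibody decide anything in this job? The cells go from culture to chip with no stain, sort or antibody tags. CLEC4C will be measured as RNA, which antibody binding has no opportunity to distort here. There is nothing to block, and the ordinary workflow applies.

First, I'll have all four cultures harvested and handled alike, with viability checked before loading, because uneven cell loss would shift the proportions.

Second, I'll generate the count matrices and remove empty droplets, damaged cells and probable doublets, looking at each donor's quality distributions before fixing thresholds.

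Third, I'll normalize, select variable genes and cluster the cells. I'll check that the clusters reflect cell types and aren't simply separating by channel.

Fourth, I'll annotate pDCs by CLEC4C and IL3RA together, supported by genes such as TCF4 and IRF7. I'll do this by cluster, since an expressed transcript often goes undetected in an individual cell.

Fifth, I'll divide the number of cells in the pDC clusters by all cells passing quality control, separately for each donor. I'll give the cell counts beside the fractions so she can judge the sampling error.

I'm going ahead with the plan as written and will report the four values, with their range, as transcriptionally defined pDC fractions.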